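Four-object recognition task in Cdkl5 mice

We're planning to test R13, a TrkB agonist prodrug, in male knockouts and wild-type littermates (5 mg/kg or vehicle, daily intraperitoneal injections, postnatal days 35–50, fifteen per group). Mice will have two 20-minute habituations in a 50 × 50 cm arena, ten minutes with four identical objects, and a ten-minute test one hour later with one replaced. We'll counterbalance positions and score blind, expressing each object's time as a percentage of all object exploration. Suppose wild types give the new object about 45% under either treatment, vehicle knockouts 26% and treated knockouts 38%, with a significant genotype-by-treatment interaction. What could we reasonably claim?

You could reasonably claim that R13 improves one-hour object recognition memory in male Cdkl5 knockouts, with a pattern consistent with partial rescue.

With four objects, chance is 25%. Vehicle knockouts, at 26%, show essentially no novelty preference, whereas wild types, at 45%, show a strong one. Treatment adds 12 percentage points, closing roughly 60% of the 19-point deficit. The significant interaction supports a larger effect in knockouts than in wild types, whose scores do not change. Report the direct comparison of treated and vehicle knockouts with its confidence interval, along with each group's comparison against chance. Since 38% is still numerically below 45%, you should not describe performance as fully normalised.

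A drug could change how much mice move, but your score is a share of each animal's own exploration. A mouse that explores every object twice as long gets the same percentage. To move from 26% to 38%, it must direct its attention selectively to the replaced object, which requires distinguishing it from those encountered earlier. Very little exploration would make scores noisier without systematically favouring that object, and counterbalancing prevents a preferred corner or route from doing so. Altered activity is therefore an unlikely explanation for this result.

Suitable wording would be: “R13, given at 5 mg/kg daily on postnatal days 35–50, partially restored novel object recognition at a one-hour delay in male Cdkl5 knockout mice, with no detectable effect in wild-type littermates.”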